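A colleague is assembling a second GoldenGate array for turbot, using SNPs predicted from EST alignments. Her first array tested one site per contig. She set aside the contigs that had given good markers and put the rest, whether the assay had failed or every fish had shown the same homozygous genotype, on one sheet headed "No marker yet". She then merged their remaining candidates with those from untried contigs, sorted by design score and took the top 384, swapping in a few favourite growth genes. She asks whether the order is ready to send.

Move the contigs that gave a monomorphic result to the bottom of the list, and keep those with failed assays level with the untried ones.

Her sheet combines two outcomes that predict different things. An assay probably fails because of something local, such as an intron or a variant under an oligo, which another site can escape. A working assay that finds only one allele puts the alignment in doubt, since the erroneous reads or rare haplotype behind that prediction may also support its neighbours. A design score cannot reveal this.

She should rebuild the order in five steps.

1. Relabel each tested contig as polymorphic, failed, monomorphic or probably paralogous, taking observed heterozygosity above about 0.9 as the sign of paralogy.
2. Fill positions from untried and failed contigs first, keeping clear of the oligo sites that failed.
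3. Admit monomorphic contigs last, whatever their scores. For an essential gene, allow about three assays per usable marker where two would otherwise do.
4. Favour sites with more than two minor-allele reads, preferably from different fish. This cutoff is sensible but untested, and it favours common alleles.
5. Make the growth genes meet the same requirements, because interest in a gene does not make its SNP real.

Usable yield is assay success multiplied by the polymorphic fraction of working assays. She can provisionally expect her first array's yield from comparable untried and failed contigs, and about two-thirds of it from monomorphic ones.

The evidence for that ratio is limited and the explanation is inferred, so after the run she should calculate both rates for each category, with binomial confidence intervals, and revise the ranking. Short exons or very dense polymorphism could make failures recur. Monomorphism would also count for less if her first fish were few or distant from the discovery population.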